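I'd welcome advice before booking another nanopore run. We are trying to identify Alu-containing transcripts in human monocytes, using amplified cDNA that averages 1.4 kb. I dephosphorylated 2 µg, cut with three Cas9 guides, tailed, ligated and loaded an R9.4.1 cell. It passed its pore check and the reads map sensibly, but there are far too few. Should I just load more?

Open the pore-state history first. I expect half or more of the available pores were reporting adapter. Short cDNA presents a huge number of 3′ hydroxyls that phosphatase does not touch, and these probably bind adapters by the wrong strand only. Loading more adds more of them, and Short Fragment Buffer will not wash them away. I would remake the library as follows.

1. Seal those ends, which matters most. Give 2 µg of cDNA two hours at 37 °C in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Stop at 75 °C for 20 minutes and recover on beads.
2. Apply heat-labile phosphatase (37 °C, 30 minutes) and inactivate it (80 °C, five minutes).
3. Cleave with 10 pmol of Cas9-guide complex (37 °C, 15 minutes).
4. Free the Cas9-covered ends with thermolabile protease (typically 56 °C for 10 minutes, then 70 °C for 15). This alone is worth around fourfold.
5. Tail, ligate and purify with 0.4× beads and Short Fragment Buffer.

Experience with this remedy is limited, so compare reads per available pore per minute with your earlier run. The adapter state should all but disappear.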